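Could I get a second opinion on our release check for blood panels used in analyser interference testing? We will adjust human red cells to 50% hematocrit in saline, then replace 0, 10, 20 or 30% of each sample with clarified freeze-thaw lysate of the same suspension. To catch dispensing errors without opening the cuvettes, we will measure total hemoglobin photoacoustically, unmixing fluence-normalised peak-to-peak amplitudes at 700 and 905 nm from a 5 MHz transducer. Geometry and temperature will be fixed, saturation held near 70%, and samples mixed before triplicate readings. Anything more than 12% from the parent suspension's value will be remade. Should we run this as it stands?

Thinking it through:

What could move the reading? Geometry, temperature and saturation are fixed, and mixing handles settling. Clarifying the lysate should remove little hemoglobin. So every correctly made sample should contain about the same total as the parent.

Does equal hemoglobin mean equal amplitude? I doubt it. The parent holds all its hemoglobin inside cells. The 30% sample has a hematocrit of 35%, with roughly 7 to 8 g/dL dissolved in the surrounding fluid. That raises the fluid's refractive index and shrinks its contrast with the cells. At 700 and 905 nm, scattering in blood far exceeds absorption, so a substantial drop in scattering changes where the light is deposited.

Won't fluence normalisation correct that? If it uses the incident pulse, it cannot see changes inside the cuvette. Strong scattering concentrates light near the illuminated surface and sharpens the pressure profile. Weaker scattering spreads it out, probably lowering the peak-to-peak signal at 5 MHz. Triplicates would only repeat this bias. I can't fix its size without the geometry, but exceeding 12% at the higher lysate fractions seems plausible. Correct samples would then fail every time they were remade.

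Would a real mistake be caught? Suppose I replace 20% instead of 10%. The lysate and suspension have the same hemoglobin concentration, so the true total stays put. Even a perfect total hemoglobin measurement would pass that sample. I am confident of this part, since it follows from mass balance.

I would not run this check as it stands. It risks rejecting good samples, and its target quantity cannot reveal a wrong mixing ratio. I would release the panels on supernatant free hemoglobin instead, measured spectrophotometrically in a spun aliquot taken before sealing and compared with the expected value for each level.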